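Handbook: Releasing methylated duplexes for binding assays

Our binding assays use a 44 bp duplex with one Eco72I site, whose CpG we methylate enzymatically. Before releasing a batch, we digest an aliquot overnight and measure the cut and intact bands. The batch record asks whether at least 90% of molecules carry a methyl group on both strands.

The intact band overstates batch quality because some hemimethylated DNA survives. At 1.8 units per pmol for 16 hours at 37 °C, Eco72I cuts very roughly half of it, whichever strand is methylated.

1. Anneal synthetic unmethylated, top-methylated, bottom-methylated and fully methylated versions of the duplex. Keep its flanks, since context may affect cutting.
2. Digest them under the conditions above. Adjust until the unmethylated control is completely cut and the fully methylated control is spared, because the calculation assumes both.
3. Measure h, the fraction cut in each hemimethylated control, on a 20% polyacrylamide gel with 8 M urea. One half is too thinly supported to substitute for this measurement. Nicks count as cuts here, so add a native gel if double-strand cleavage matters.
4. Digest the batch identically, since h depends on dose and time. Its cut fraction C places incomplete methylation between C and C/h.
5. Release it only if C/h, using the smaller h, is at most 0.10. With h near 0.5, that permits only about 5% cleavage.
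6. Confirm that MspJI cuts the batch and spares unmethylated DNA. This independently shows methylation, though not on both strands.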